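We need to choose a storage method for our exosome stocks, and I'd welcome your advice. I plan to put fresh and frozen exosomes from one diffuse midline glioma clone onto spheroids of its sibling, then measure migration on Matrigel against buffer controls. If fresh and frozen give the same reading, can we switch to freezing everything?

Sibling exosomes do not detectably shift migration in untreated spheroids of this glioma, so good and spoiled stocks could look identical. They do partly restore migration slowed by the exosome-release inhibitor GW4869.

Test buffer, fresh and frozen exosomes side by side, each in DMSO and in a continuous, non-toxic GW4869 dose that lowers release. Match exosome protein, normalise migrated area to starting area, and measure each stock's gain over drug alone. This measures activity in inhibited cells. Adopt freezing for that use if fresh material clearly rescues and frozen material performs comparably.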